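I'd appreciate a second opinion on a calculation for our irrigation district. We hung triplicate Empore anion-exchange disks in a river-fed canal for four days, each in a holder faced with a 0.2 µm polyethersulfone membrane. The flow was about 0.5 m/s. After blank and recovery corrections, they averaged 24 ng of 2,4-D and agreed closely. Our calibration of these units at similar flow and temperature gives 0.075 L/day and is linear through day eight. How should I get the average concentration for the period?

Use the ordinary formula, C = M/(Rs × t), with the rate you already have. Each unit cleared 0.075 L/day for four days, or 0.30 L. Dividing 24 ng by that volume gives 80 ng/L.

The time to worry about these disks is when they sit bare in a strong current for about a week or more, although the exact lifetime is poorly known. They can then weaken so much that handling and extraction become difficult. Yours had membranes over them and came out on day four, so you are well clear of that problem. Covered disks have their own limit, as some compounds get halfway to equilibrium in about six days, but your exposure used only half of your calibrated linear range.

Go ahead and convert the three masses individually so that you can quote their standard deviation, and include the uncertainty in the sampling rate if you have it. Describe the result as a four-day time-weighted average, since brief peaks may have been higher. No further correction is needed.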